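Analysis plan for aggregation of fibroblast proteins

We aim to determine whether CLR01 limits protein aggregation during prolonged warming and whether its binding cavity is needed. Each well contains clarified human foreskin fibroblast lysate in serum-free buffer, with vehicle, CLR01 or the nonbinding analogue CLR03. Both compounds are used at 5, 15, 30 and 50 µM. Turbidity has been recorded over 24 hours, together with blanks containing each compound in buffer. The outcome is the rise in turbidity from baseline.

CLR01 will be compared with an equal concentration of CLR03 across the entire series. A separate dose limit for the control is needed when it harms the cells that generate the signal. That can happen above roughly 16.7 µM in living fibroblasts kept without serum for a day, although they tolerate CLR01 at 50 µM. Here the compounds are added to lysate, so there is no viability to lose, and the 30 and 50 µM pairs remain valid.

We will subtract the appropriate blank from each trace, calculate the change from baseline and average the technical replicates. At each dose, inhibition relative to the analogue will be 100 × (1 − A/B), where A is the turbidity increase with CLR01 and B is the increase with CLR03. Means and confidence intervals will be calculated across independent lysate preparations.

Both curves will also be shown against vehicle. Dose-dependent suppression by CLR01, with little change from CLR03, will be taken as support for a cavity-dependent effect, including at the highest concentration.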